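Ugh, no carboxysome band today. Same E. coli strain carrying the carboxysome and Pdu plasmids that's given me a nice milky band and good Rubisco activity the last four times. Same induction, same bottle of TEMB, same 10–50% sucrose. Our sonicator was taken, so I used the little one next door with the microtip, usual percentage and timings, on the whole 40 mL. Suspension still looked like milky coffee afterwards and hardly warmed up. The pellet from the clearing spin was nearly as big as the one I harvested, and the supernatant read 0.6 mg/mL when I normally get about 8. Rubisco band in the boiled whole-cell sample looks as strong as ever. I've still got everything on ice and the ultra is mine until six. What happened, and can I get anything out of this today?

Your cells mostly didn't break, and yes, you can probably rescue this today. The same percentage on a microtip delivers far too little power for 40 mL, hence the cool, cloudy suspension, huge pellet and under a tenth of your usual protein. The carboxysomes should still be safe inside the pelleted cells.

Resuspend the pellet in its supernatant and add fresh protease inhibitor. Use your usual sonicator if it's free, or a French press. Otherwise, do 5 to 8 mL portions in ice water, within the microtip's amplitude limit, starting with 2 minutes of total on-time each in 10 second bursts with equal rests. Keep the tip submerged to avoid foam. A 20 minute pretreatment with 0.5 mg/mL lysozyme and a little DNase will help.

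Check the first portion before doing the rest. It should turn darker and more translucent. Microfuge 100 µL for 2 minutes and run a Bradford on the supernatant, then keep sonicating until it nears your usual 8 mg/mL or plateaus.

Pour the gradients and chill the rotor now, and count back from six, allowing about 90 minutes for lysis and clearing, plus your usual spins and braking. If the gradient won't fit, keep the cleared lysate or resuspended crude particles at 4 °C, unfrozen, and run it tomorrow.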